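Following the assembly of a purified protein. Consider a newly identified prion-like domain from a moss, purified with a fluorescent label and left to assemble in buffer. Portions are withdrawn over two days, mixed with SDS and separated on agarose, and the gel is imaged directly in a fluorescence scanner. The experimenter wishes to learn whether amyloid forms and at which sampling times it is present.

Load every time point twice, once unheated and once after about 7 minutes of boiling in 1% SDS, and accept a polymer smear in either lane as evidence of amyloid. The customary test, a smear that heat converts to monomer, overlooks assemblies that partly resist boiling or need it to enter the gel. Boiling everything would instead erase heat-sensitive polymers. Scan the wells too, and confirm that a heat-sensitive amyloid standard dissolves. Support for the unusual patterns remains limited, so check the assembled material independently with thioflavin T.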